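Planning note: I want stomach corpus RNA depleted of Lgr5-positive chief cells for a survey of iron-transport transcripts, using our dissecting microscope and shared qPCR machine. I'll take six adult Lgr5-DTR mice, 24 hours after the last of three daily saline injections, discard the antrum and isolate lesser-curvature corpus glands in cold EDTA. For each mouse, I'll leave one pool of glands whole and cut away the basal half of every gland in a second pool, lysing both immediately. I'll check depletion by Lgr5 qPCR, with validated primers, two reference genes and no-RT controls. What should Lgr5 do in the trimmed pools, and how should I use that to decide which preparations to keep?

In the uninjured corpus, Lgr5 is expressed by a subset of chief cells at the gland base, particularly along the lesser curvature. Cutting away the basal half should remove those cells, so Lgr5 should fall sharply relative to the whole glands from the same mouse, possibly below detection.

Could anything restore the signal in the upper halves? Injury can change Lgr5 expression, but your mice receive only saline, and the receptor ablates nothing without diphtheria toxin. Cold isolation and immediate lysis leave little opportunity for a transcriptional response to cutting, let alone regeneration. Any effect of the injections or the DTR allele is shared by both pools. Antral glands would bring their own Lgr5-positive cells, but you discard the antrum.

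Trimming also reduces RNA yield and changes the cell mixture, which could move your reference genes somewhat. Normalisation handles the lower input, and with two references, a modest shift is unlikely to mimic the near-complete loss expected here. Your no-RT controls cover genomic DNA. Because Lgr5 is a low-abundance transcript, its absence is informative only when the input was sufficient to detect it, which you can judge from the whole-pool signal and reference Cq values you will already have.

You will remove neighbouring Lgr5-negative chief cells and some other basal cells too. That would prevent you from assigning a difference in iron-transport transcripts specifically to Lgr5-positive cells, but it still gives you the depleted RNA you want to survey.

I see little risk of this check misleading you, so go ahead as planned. Keep preparations in which Lgr5 is clearly measurable in the whole pool and strongly reduced or absent in the trimmed pool, with sound reference amplification. Reject trimmed pools showing little reduction, since they most likely contain retained gland bases.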